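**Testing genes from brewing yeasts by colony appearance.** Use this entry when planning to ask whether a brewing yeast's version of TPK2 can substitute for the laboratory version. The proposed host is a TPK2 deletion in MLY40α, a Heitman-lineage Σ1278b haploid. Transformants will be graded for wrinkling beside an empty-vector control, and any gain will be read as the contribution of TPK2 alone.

The host's parent, MLY40α, carries a premature stop in RIM15.

1. Rebuild the host in MLY41a, which has functional RIM15. In Heitman-lineage haploids, RIM15 loss deepens the slight wrinkling defect of a TPK2 deletion, so the proposed host would measure rescue of a double mutant.
2. Keep every control haploid and MATa, because ploidy and mating type also influence appearance.
3. Compare empty vector with laboratory TPK2 first, since the remaining difference could be too faint to score.
4. Test the brewing genes if that difference is clear. Otherwise, choose another readout.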